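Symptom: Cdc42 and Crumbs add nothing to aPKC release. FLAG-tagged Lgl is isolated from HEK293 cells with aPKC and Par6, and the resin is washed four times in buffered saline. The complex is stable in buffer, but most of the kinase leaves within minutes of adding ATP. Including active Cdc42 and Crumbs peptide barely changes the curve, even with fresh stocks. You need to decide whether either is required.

The likely cause is that washing removed ADP from aPKC, allowing ATP to skip the slow exchange these regulators are thought to accelerate. To fix it, incubate the resin with 10 µM ADP and 10 mM MgCl₂ until further loading no longer reduces ATP-only release. Do not rinse. Add 100 µM ATP, with or without regulators, at 16 °C, keeping ADP equal between tubes. Expect little release with ATP alone and extensive release with both regulators added. Occupancy is only inferred here, so run unloaded resin alongside, and suspect lost partners only if loading changes nothing.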